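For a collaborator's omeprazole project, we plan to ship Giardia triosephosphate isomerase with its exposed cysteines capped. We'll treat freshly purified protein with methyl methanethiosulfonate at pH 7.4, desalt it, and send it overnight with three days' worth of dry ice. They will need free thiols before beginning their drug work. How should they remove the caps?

Thawing in transit is unlikely with that much dry ice. Any temporary modification, though, depends on knowing what linkage forms under the actual conditions, since an unexpected one may not come off. Omeprazole itself illustrates this: without acid activation it modifies this enzyme's cysteines so that DTT (dithiothreitol) restores neither thiols nor activity, probably because sulfur attacks carbon 2 of the benzimidazole.

Your capping reagent has no benzimidazole and needs no activation. It transfers a methylthio group directly to cysteine, giving an ordinary mixed disulfide, and the protein will meet no omeprazole before uncapping.

Standard reduction is therefore right. Have them incubate it with 5 to 10 mM DTT for about 30 minutes at room temperature, then desalt into their reaction buffer and begin.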